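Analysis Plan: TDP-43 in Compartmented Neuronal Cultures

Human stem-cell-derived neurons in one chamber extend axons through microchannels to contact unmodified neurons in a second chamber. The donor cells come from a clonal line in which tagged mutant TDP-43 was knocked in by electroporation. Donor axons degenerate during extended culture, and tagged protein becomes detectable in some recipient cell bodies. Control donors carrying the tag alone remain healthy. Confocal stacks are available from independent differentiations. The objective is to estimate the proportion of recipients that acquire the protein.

A hasty report could wrongly dismiss the recipient signal as secondary transduction. That concern arises when AAV-loaded terminals degenerate and may release vector, an event that healthy reporter controls cannot test. These donors carry an electroporated knock-in and contain no viral vector, so standard scoring will be used.

A blinded analyst will confirm recipient identity and intracellular signal, then calculate 100 × positive recipients / recipients examined. Conditions will be compared with each differentiation as one replicate. Signal above background will be reported as protein acquisition during donor degeneration.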